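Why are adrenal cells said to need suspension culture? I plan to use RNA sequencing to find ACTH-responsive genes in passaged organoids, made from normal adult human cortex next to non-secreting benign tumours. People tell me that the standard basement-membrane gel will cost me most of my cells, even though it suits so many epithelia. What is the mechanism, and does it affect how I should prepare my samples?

The mechanism is unsettled, but the behaviour is clear. Primary adult human adrenocortical cells embedded in Matrigel grow adherently, and most are lost at passaging. Without matrix, they assemble into passageable organoids made mainly of cortical cells, which release more cortisol in response to ACTH.

One possibility is that adult adrenal stem cells proliferate too little for a single cell to build an organoid. Another is that the cells stick to the gel or the plastic and are poorly recovered. In that second case a different harvesting method might help, but that remedy is untried.

You do not have to choose between these explanations, because suspension works under both. It gives you the ACTH-responsive population that your sequencing depends on, whereas the gel would leave you short of cells for replicates.

Make 24-well plates non-adhesive with 1.6% Pluronic F-127 in PBS for 2 hours at room temperature, followed by two PBS washes. Add 30,000 cells per well with no gel. Since growth drops off markedly after about three passages, treat with ACTH or vehicle and collect your RNA by passage three.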